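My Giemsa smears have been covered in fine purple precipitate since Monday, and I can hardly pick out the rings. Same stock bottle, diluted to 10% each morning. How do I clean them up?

My best bet is that the stock has started to precipitate, either because moisture has got in or because you've reached the sediment near the bottom. Let it stand undisturbed, take some from the top with a dry pipette, and filter it through Whatman No. 1 paper into a small, dry, tightly capped bottle. Work from that aliquot and never return stain to the stock.

The next suspect is the working solution, since 10% Giemsa throws a precipitate as it stands and a morning batch can be poor by lunchtime. Make only what you need in a clean tube, use it within about 15 minutes, and stain for 10 to 15 minutes. If the buffer was changed or topped up around Monday, or looks cloudy, make a fresh batch at pH 7.2. Clean any stained jars with methanol too.

Rinsing also matters, because a metallic scum forms on the stain and settles on the smear if you tip it off. Float it away with a gentle stream of buffer or water while the slide is still flat, then dry the slide upright. Don't let stain dry on it. Staining face down over a shallow pool helps, as particles fall away from the cells.

To find the cause in half an hour, make three smears from one culture. Stain one with filtered stock in your current buffer, one with filtered stock in fresh buffer, and one with borrowed stock in fresh buffer. If all three are clean, filtering and fresh dilution are enough. If only the first is dirty, it's the buffer. If only the borrowed stain is clean, replace your bottle.

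You can often rescue the thin smears you already have. Remove any oil, dip them in methanol for a few seconds to dissolve the deposit, and rinse straight away. This takes some colour out, so restain if the rings look pale, and try it on a slide you can spare first.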